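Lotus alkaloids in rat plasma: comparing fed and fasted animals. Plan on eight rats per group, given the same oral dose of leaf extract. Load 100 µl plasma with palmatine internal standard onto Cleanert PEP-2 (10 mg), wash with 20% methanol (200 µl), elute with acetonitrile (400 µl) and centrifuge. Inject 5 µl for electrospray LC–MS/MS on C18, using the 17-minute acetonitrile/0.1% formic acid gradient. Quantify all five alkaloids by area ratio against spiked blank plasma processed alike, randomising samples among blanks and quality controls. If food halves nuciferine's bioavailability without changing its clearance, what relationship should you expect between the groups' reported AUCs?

The detector responds to ions with nuciferine's retention time and mass transition, so the signal depends on both concentration and ionisation efficiency. Plasma components are unlikely to mimic that transition, but surviving phospholipids could suppress nuciferine or palmatine unequally, and feeding changes plasma lipids.

Suppression common to samples and calibrators cancels, because the standards are extracted from plasma too. If food had no real effect, a false halving would require a twofold, feeding-specific shift in the area ratio across most of the curve. Hiding a real halving would require the reverse. After solid-phase extraction, with only about a microlitre of plasma equivalent injected onto a 17-minute gradient, a difference that large is unlikely. Comparing spiked fed and fasted plasma would measure any smaller bias.

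Since AUC equals bioavailability times dose divided by clearance, the fed group's reported nuciferine AUC should be about half the fasted group's, provided sampling covers both curves adequately. Food may also shift the peak's timing, and the other four alkaloids need not change by the same factor.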